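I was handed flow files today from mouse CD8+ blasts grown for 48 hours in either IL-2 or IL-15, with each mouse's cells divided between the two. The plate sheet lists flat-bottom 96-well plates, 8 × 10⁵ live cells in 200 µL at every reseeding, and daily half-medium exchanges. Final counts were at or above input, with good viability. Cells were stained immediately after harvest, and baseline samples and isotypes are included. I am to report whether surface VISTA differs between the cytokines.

My first question is whether handling could have determined the staining. Activated mouse CD8+ cells can carry VISTA for a long time, but they lose it from the surface within a day if reseeded below about 3 × 10⁶/mL. Had someone thinned out the faster-growing arm, I could mistake that split for a cytokine effect.

The sheet answers this. Dividing 8 × 10⁵ cells by 0.2 mL gives 4 × 10⁶/mL in both arms. Feeding left the volume unchanged, counts held up, and there was no rest before staining. These cells were never sparse, so an ordinary paired analysis is appropriate and I have no reason to request new cultures.

1. I will check compensation and acquisition stability, and confirm that both arms were collected with the same settings.

2. I will gate on lymphocytes, singlets, live cells and CD8+ cells, making sure that the scatter gate includes both large blasts and smaller cells.

3. For each sample, I will subtract its own isotype median from the VISTA median, since background can vary with cell size. I will also record the percentage positive and inspect the histograms for separate populations.

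4. I will average any replicate wells within each mouse and condition, because the mouse is the independent unit.

5. I will calculate IL-15 minus IL-2 for every mouse, plot the pairs, and report the mean difference with its 95% confidence interval. A paired t test will do if the differences look reasonably normal.

6. I will show the baseline values alongside, so readers can see whether expression rose or fell in each arm.

If one arm is dimmer, I will report a difference between the cytokine conditions. If they look alike, I will say so and let the interval show how large a difference remains plausible. The seeding details will go in the methods as usual.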